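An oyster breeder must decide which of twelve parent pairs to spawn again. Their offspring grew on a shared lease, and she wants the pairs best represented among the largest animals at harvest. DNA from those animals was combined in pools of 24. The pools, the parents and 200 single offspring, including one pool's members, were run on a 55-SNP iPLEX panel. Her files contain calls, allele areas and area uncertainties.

**1. What must happen before the pairs can be ranked?**

The ranking depends on allele proportions, and raw areas distort these because absent alleles often register small peaks. Begin by deducting each area's own uncertainty in all samples: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can shrink homozygote scatter markedly with little effect on heterozygotes.

Mark totals below about 3 as missing, refining that cutoff from uncalled assays without discarding strong ones. Raise remaining negatives to zero and take p = atan2(y, x)/(π/2), using radians. For each SNP, find the mean and standard deviation of each genotype among all called oysters. Graph sqrt(x² + y²) against p, with and without the deduction, to verify the tightening.

**2. How do these proportions become a ranking?**

Translate pool values into frequencies by linear interpolation, with the AA mean as 0, the AB mean as 0.5 and the BB mean as 1, clamping beyond them. All three matter. If AA oysters average 0.18, a heterozygote-only adjustment finds B alleles in a pool that has none, and credits the wrong parents.

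Fit the frequencies to each pair's mean frequencies by nonnegative least squares. Weight each SNP by the squared Welch statistic, (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂), using the means, standard deviations and counts of the clusters on either side of the pool. Rescale contributions to sum to one and rank them.

**3. How far should she trust the order?**

This many SNPs gives only rough contributions, so close ranks remain unresolved. Neither subtraction nor the angular scale has been shown to improve final accuracy. She should compare the known pool with its members, especially where rare alleles might have been erased.

To assign those members to families, normalise each one's three normal densities at p into genotype probabilities. Repeat the assignment with 1% genotype error, because one discordant SNP can otherwise switch families. Neither version is known to be superior, but allow for error if heterozygotes occasionally drop a peak.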